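A field ecologist might reasonably think that accepting more kinds of evidence makes a survey more accurate. Yet every kind brings its own mistakes, such as stale droppings judged fresh or a cry from beyond the boundary. When any clue counts, vacant ground gradually fills with imaginary animals.

Crystallographers have similar trouble when they detect molecules sticking to a protein by searching for crystals that depart from the average. Flexible stretches of protein depart from it unaided, and can swamp the real hits. Both searches leave too little room for an innocent anomaly.

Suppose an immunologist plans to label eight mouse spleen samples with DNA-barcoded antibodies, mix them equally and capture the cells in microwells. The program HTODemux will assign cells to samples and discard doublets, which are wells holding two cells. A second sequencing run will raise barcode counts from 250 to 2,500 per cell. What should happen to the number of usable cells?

A well with one cell offers seven chances to detect a companion that doesn't exist, with stray barcodes standing in for stale droppings or restless protein. With lipid-attached barcodes, deeper sequencing can make HTODemux and a similar program, GMM-Demux, discard more good cells, possibly because faint contamination becomes convincing. Antibodies in microwells may behave differently, so a falling yield is something to suspect and test.

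About 100 counts usually suffice unless the data are noisy. Before adding reads, she should take seven-eighths of her instrument's expected doublet rate as a benchmark, and try demux_tags or deMULTIplex2, which hold up better across depths. Running old and new programs on subsets of the reads, and again after any resequencing, should show whether calls climb past that benchmark. If they do, she should switch, then check that the replacement neither finds too few doublets nor leaves many cells unassigned.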